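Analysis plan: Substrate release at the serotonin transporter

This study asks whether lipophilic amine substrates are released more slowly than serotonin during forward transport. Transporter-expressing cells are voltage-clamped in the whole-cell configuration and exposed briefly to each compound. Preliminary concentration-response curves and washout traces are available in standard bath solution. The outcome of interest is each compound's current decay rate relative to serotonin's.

Primary rates will come from direct switches into 100 µM cocaine, completed within 100 ms, with external pH 5.5 throughout. Acid reduces intracellular accumulation, but residual amine can still escape and rebind unless transporters are blocked. All substrates, including serotonin, will be applied at five to ten times Km and their decays fitted monoexponentially.

Slowness confined to buffer, potentially the entire difference, will be attributed to rebinding. Only slowness persisting in cocaine will support slow release or a slow conformational step. Because findings elsewhere are inconsistent, the analyst must verify the blocker's effect against matched buffer washouts.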